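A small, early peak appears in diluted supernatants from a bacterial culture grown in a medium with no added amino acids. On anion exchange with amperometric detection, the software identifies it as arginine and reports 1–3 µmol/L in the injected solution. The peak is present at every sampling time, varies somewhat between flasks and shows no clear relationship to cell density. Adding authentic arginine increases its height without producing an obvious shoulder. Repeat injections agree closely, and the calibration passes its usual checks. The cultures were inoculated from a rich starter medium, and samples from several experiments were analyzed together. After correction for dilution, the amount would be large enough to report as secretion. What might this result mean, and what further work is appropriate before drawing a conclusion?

My best bet is that the peak is something other than arginine, and I would check the vials first. Arginine elutes almost at the void, where poorly retained compounds and salt disturbances also appear. Unwashed glass vials can add a peak there that grows with storage, even refrigerated, and could account for a micromolar or two if your samples waited in them. A spike can merge with these without a shoulder, and good precision and calibration do not establish identity.

The next possibility is real arginine carried over from the rich starter, which would explain its presence from the start. Contaminated diluent, filters or autosampler carryover could also contribute. Release from cells remains possible, but nothing yet supports secretion.

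The vial effect may vary by supplier, so inject water from your vials and from polypropylene ones, both fresh and after your longest holding time. Using polypropylene, run uninoculated medium, a sample taken immediately after inoculation, spent starter and a processed water blank, all at the same dilution. Add a water injection after your highest standard. A peak in sterile medium points to background, while one appearing on inoculation points to the starter, so wash the inoculum twice in fresh medium. Check the existing results against run order and time in the vial too.

Then confirm identity in a few samples by LC-MS/MS with labeled arginine, or by derivatization and reversed-phase HPLC. Alternatively, treat with arginase and look for loss of the peak, including enzyme-only and spiked controls.

If it is arginine, look for accumulation above time zero in three independent cultures from washed inocula, with a check for lysis. Until then, report an unidentified early peak, since dilution correction magnifies background too.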